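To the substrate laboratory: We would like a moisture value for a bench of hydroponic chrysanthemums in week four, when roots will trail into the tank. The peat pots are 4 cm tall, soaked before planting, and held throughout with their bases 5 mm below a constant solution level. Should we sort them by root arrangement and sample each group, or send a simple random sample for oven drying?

Reply: Water-repellent peat is the usual concern, but yours starts soaked and never gets a chance to dry.

Sorting is useful when only some samples have a path to a reservoir. Wet strands can provide one by clinging together and drawing liquid between them. Across a 1–2 cm air gap, three bundled roots can keep a pot above 70% water while an unconnected neighbour dries.

That split requires a gap, however, and your bases are submerged. Every pot draws solution directly through its peat, whatever its roots do. Send the random sample, sealed in bags, with the pot volume. We will calculate 100 × grams lost on drying / volume in cubic centimetres, and report the mean and spread.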